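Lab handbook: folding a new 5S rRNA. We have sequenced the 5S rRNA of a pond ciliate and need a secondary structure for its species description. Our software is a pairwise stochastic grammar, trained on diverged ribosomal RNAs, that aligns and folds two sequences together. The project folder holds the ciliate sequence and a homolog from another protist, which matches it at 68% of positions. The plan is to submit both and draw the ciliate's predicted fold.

1. Check the partner's identity. Grammars trained on diverged homologs can overcall pairs in identical inputs, apparently because they read conservation as evidence of pairing. That lowers the fraction of predicted pairs that are correct without recovering more true ones.

2. Keep this partner. At 68%, it lies within the useful range of about 55–80%, so that concern does not apply.

3. Run the joint fold as planned, because substitutions between these sequences can reveal covariation that single-sequence folding cannot use.

4. Draw the ciliate's structure from that output and label it as a prediction.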